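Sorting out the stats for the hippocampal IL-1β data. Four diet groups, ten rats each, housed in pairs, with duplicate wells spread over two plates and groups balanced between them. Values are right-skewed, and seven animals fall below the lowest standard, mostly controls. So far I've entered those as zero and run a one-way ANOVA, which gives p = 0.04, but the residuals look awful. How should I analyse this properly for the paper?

Use a left-censored (Tobit) regression on log IL-1β, with diet and plate as fixed effects and cage as a random effect. That handles the skew, treats the seven as below a limit rather than zero, and recognises that diet was assigned to five cages per group.

1. Average the duplicates to give one value per rat. Censor the seven at their plate's lowest reliable standard, adjusted for dilution and any protein normalisation.
2. Fit the model in R with brms or GLMMadaptive, or in Stata with metobit. Check the fit with simulated residuals or predictive checks.
3. Test diet overall, then report geometric mean ratios against control with 95% intervals, using Dunnett or Holm adjustment for any p values. Expect wide intervals, since many controls are censored.
4. As a sensitivity check, rank the rats with everything below the highest limit tied, average the ranks by cage, and run a permutation test across cages. This is also your fallback if the model won't converge.

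Avoid substituting half the limit, which distorts the control mean and variance. In the paper, plot every rat with the limit marked, give the number censored per group, and report the new result whichever side of 0.05 it falls.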